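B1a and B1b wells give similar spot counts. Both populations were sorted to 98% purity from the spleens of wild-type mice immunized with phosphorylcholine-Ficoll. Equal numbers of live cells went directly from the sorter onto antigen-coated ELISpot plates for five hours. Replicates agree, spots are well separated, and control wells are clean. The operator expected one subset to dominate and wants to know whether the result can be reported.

**Assessment:** There is probably no fault. Similar responses deserve suspicion when sorted cells have spent weeks in lymphocyte-deficient mice, where a B1a graft can become a mixture through CD5 loss or contaminant outgrowth. Antibody must then be related to both subset counts in each recipient. These cells were plated immediately and assayed for five hours, which leaves no time for a rare contaminant to take over. The wells represent the populations that were sorted.

**Action:** Compare them directly. Subtract background, average the replicate wells, and express the result as specific IgM spots per million live cells plated. Pair the B1a and B1b values from each donor, and report the difference with its confidence interval. Describe the outcome as the frequency of secreting cells within each phenotype at sorting. No further phenotyping is required.

**Scope:** Drift after transfer rests on limited evidence, and laboratories report different outcomes. If the project later moves to long transfers, check for it by staining recipients at the endpoint.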